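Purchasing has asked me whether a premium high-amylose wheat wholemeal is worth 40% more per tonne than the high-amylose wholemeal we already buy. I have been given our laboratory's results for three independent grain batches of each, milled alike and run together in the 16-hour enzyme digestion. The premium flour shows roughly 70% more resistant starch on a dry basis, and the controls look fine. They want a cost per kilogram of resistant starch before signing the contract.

The arithmetic says to buy, because 1.7 exceeds 1.4, assuming similar moisture. But the whole decision rests on that 1.7, and I have it from just one lot of pancreatic α-amylase.

Running the flours together does not settle this. Another lot can double or halve a wholemeal reading, and it need not move both flours equally. My ratio could fall below break-even with the kit controls still on target. I do not know how likely that is, because the evidence is sparse, so I need to try a second lot.

First I will note the number on the enzyme bottle we used, set aside what remains, and order a different lot. Matching activity labels will tell me nothing about agreement. If the original is gone, I will get two lots and start again from retained flour.

Next I will run all six batches with both lots on several days, with identical milling and all other reagents shared. Each run will carry kit controls and stored portions of normal and high-amylose reference wholemeal. Everything goes on a dry basis.

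For each flour I will take ln(new/old) within each run, average those values, and exponentiate the mean and its confidence limits. Unless the factors agree across flours, I cannot use one conversion.

Then I will calculate the cost separately for each lot, dividing the price per kilogram of dry flour by its resistant starch mass fraction. If the premium flour is cheaper with both, allowing for uncertainty, I can recommend it. If it wins with only one, purchasing gets both figures and a statement that the saving is unconfirmed. I have no basis for calling either lot correct.

Should the supplier query a discrepancy, I can test starch purified from the same grain with both lots. Agreement there would implicate the rest of the flour. It would not give me a number for costing, because wholemeal is what we are buying.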